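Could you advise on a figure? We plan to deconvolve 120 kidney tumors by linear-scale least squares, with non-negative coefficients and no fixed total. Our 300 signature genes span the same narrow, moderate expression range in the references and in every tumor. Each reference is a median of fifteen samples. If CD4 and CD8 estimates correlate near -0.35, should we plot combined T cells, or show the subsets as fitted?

Similar references share signal, and one claimant's gain can be another's loss. An overproduced receptor in fly wings likewise lowers a related receptor's output, probably by taking their common partner.

In deconvolution, a few enormously expressed tumor genes can create that trade. They escape reference trimming, dominate the squared error and push signal toward one subset. That is why r ≤ -0.3 ordinarily prompts repeated removal of each tumor's top signature gene.

But this requires extreme genes, and yours are moderate in every tumor. Pruning would discard ordinary markers, while merging would hide a pattern that may matter. Similar references can still trade signal through ordinary noise, however, so show the subsets as fitted relative abundances if independent staining supports the inverse pattern, and otherwise plot combined T cells.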